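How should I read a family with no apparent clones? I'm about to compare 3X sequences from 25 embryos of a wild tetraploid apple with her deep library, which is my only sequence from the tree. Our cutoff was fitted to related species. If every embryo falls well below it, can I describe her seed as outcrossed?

You can't yet, because her own DNA might fail too. Some tetraploid apples show enough low-coverage genotyping error to make clones look outcrossed.

Extract her DNA twice, prepare and sequence it like the embryos, and score it against her deep library. If both replicates match as well as other mothers' replicates do, keep the cutoff and call the embryos non-clonal. If both remain far lower after you check identity, mapping and calling, give her a separate baseline. Its accuracy is unproven, so leave the family unclassified until cytometry or deeper genotyping supports your calls.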